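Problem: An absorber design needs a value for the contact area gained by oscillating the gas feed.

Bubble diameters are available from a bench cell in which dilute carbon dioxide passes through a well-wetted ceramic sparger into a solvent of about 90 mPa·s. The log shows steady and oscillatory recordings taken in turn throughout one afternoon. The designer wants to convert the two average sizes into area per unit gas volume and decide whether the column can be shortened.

A sparger in a viscous, wetting solvent can keep making small bubbles after oscillation stops. Steady diameters may stay down by a quarter to almost half, for thirty minutes or possibly until the sparger is dried. Averaging all the steady recordings therefore overstates the area that a plain column provides and understates the gain.

Remedy: Find the first oscillation in the log, counting tuning. Use only stabilized steady recordings from before that moment as the reference.

If there are none, drain, clean and dry the cell and sparger. Refill and collect the entire steady block, long enough to reveal drift, followed by the oscillatory block at equal mean outlet flow. Allow sizes to settle before each block.

For each mode, calculate the Sauter diameter, d32 = Σd³/Σd². Spherical bubbles provide an area of 6/d32 per unit gas volume, so the gain factor is the original steady d32 divided by the oscillatory d32.

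Do not rescue later recordings with a standard correction, because the evidence is too limited. Compare their histograms with a fresh baseline to gauge your own sparger's memory.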